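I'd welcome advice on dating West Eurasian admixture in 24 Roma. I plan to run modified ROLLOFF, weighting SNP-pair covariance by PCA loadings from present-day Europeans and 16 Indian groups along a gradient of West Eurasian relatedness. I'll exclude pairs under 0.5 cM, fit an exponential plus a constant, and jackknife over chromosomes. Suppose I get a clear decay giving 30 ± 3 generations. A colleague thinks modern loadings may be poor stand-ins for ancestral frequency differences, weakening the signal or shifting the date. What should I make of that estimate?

Let's start with the ancestry blocks created at admixture. Recombination cuts them each generation, so covariance falls as exp(−nd), with d in Morgans. At 30 generations, the decay length is about 3.3 cM. Discarding pairs below 0.5 cM removes most background linkage disequilibrium while leaving about 86% of the starting amplitude.

Next we multiply by the loadings. If they imperfectly track ancestral differences, we lose amplitude, but the exponent still comes from recombination. To shift the date, their errors would have to introduce a distance-dependent signal of their own, which is unlikely with external references. Your clear decay shows that enough signal survived.

Finally we fit one exponential, and here different episodes get blended. Older mixture within India contributes mainly below roughly 2 cM and could pull the date back, while recent European gene flow pulls it forward. Refitting from 1 and 2 cM would show how much the older component matters.

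We can accept 30 ± 3 generations, or roughly 870 ± 90 years at 29 years per generation. Imperfect loadings mainly cost precision, which the jackknife reflects. We should report it as an average admixture date, since continued gene flow would place first contact earlier.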